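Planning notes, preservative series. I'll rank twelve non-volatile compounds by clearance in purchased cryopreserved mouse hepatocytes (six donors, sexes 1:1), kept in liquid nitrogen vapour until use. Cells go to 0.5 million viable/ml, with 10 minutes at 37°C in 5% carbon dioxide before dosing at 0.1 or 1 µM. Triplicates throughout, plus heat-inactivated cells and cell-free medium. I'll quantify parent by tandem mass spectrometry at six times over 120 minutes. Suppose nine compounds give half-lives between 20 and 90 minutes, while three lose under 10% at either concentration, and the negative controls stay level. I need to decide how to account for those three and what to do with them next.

Let's put the two groups on one scale. At 0.5 million cells per ml, half-lives of 20 to 90 minutes correspond to about 69 down to 15 µL/min per million cells. Less than 10% loss in 120 minutes means a half-life above roughly 13 hours and a clearance below about 1.8 in the same units. So we have at least an eightfold gap between the slowest of the nine and these three.

Could freezing or thawing have left us with generally weak cells? To have pushed ordinary compounds across that gap, the damage would need to remove nearly 90% of the activity, and the other nine would then really have half-lives of about 2 to 10 minutes. That is a strained reading for properly stored cells, counted as viable, that clear nine compounds briskly. A modest general loss could lower our absolute values, but it would preserve the ranking. We cannot vouch for every individual pathway, although nothing here points to a selective defect.

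Could something saturate or run out? We are supplying only 0.2 or 2 nmol per million cells, which is little demand on cells that regenerate their cofactors. Dropping the dose tenfold also reveals no turnover, so saturation is unlikely. What does run short is time. A compound with a 20-hour half-life loses only about 7% during our incubation, which is comparable to analytical scatter, and suspended hepatocytes remain useful for only a few hours.

We should treat the three as low-turnover compounds below this assay's resolution. We report them as tied at the bottom, with apparent intrinsic clearance below roughly 2 µL/min per million cells, and assign neither zero nor fitted values. The nine can be ranked as planned. If we need to separate the three, we move them to a long-lived mouse hepatocyte co-culture or a relay assay over a day or more, with a known low-clearance reference and metabolite monitoring. Repeating the same two-hour run with another lot is unlikely to help.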